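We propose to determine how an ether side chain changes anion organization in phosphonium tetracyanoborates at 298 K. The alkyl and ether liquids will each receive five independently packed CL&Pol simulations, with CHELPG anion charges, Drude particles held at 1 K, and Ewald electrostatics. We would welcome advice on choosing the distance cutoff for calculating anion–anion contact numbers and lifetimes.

Review. Dependence on the starting configuration is the obvious objection, and five independent packings answer it. However, the analysis concerns close encounters, while the charges come from a fit to the potential farther out. Such fits have little grip on a molecule's core, and a polarizable model probably compounds the errors just where neighbours touch.

For tetracyanoborate, with its enclosed boron and carbons, CHELPG plus Drudes is known to create artificial anion aggregates and diffusion about four to seven times too slow. Any cutoff would therefore count contacts made by the parameters. Neither a plausible nonpolarizable run nor a correct mobility trend between your cations would expose this, since both can occur with the faulty charges.

Please specify atomic dipole moment corrected Hirshfeld (ADCH) charges, averaged by symmetry, summing to −1 and entered ahead of Drude generation. State also that Lennard-Jones scaling applies to cation–anion pairs alone, as agreement with experiment requires both choices. Validate density and diffusion, and confirm that polarization adds no excess of close anion contacts. Then take the cutoff from the first minimum of the ADCH model's anion–anion radial distribution function.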